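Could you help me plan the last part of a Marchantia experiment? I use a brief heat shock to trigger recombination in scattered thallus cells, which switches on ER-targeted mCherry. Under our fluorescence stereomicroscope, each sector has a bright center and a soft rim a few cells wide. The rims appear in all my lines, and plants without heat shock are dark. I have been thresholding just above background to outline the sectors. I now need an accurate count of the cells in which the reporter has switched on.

Hold off on counting until you have looked inside the rim cells. Some mCherry from an ER-targeted construct can remain free and spread through plasmodesmata, so your threshold may include cells that never recombined. Lines with the same construct would all be affected.

First, move to a confocal microscope and collect thin, highly magnified sections through the rim nuclei. Set the exposure for the rim, even if the center saturates.

Next, classify cells from the center outward. Count those with a fluorescent network and a ring around a dark nucleus. List those with only nuclear and cytoplasmic fluorescence separately as probable recipients, especially if their brightness falls with distance, although faint expression cannot be ruled out. Glow that crosses cell walls without regard to them is probably optical spillover.

Finally, check the outlines with an ER-targeted CFP version at comparable sensitivity. Loss of the rims would suggest a reporter artifact. The evidence for this behavior comes from Arabidopsis roots, so let these checks establish whether it occurs in your thalli.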